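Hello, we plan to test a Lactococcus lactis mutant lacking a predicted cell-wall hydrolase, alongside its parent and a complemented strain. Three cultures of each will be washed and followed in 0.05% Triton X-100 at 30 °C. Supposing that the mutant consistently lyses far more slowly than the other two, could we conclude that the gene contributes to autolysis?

A stray mutation would be the usual objection, but your complemented strain answers it.

Relying on one condition can also conceal an effect, by omitting the challenge that exposes it. Splicing inhibitors suppress stress granules, for instance, but unstressed cells have almost none to lose. In lactococci, some differences show in plain buffer at 37 °C, yet are missed at 30 °C and masked by Triton.

That trouble produces false negatives, whereas your supposed difference survives detergent. Such persistence points towards hydrolases or the wall, just where your gene should act.

So yes, run the assay as planned. Compare percentage lysis against the variation between cultures, repeat on another day, and conclude that the gene contributes to Triton-induced autolysis.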